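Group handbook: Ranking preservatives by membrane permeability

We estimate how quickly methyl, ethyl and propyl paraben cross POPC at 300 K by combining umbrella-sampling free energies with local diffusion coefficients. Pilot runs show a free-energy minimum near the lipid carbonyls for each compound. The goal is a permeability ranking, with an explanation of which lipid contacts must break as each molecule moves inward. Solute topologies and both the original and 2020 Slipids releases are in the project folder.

The minima lie at the esters, where the two releases build different membranes. Although the 2020 release has better headgroup and glycerol order, it removes the depth difference between the POPC esters and makes the sn-1 order error about four times larger. The area stays essentially the same. Settle the lipid model before launching umbrella windows, giving steps 2 to 4 the most weight.

1. Prepare a paraben-free bilayer with each release. Use Verlet lists, particle-mesh Ewald, dispersion corrections and two 1.4 nm cutoffs throughout, so that differences come from the parameters.

2. Determine S = ⟨3cos²θ − 1⟩/2 for each C–H bond, taking θ against the bilayer normal. Tabulate mean absolute errors against NMR for headgroup plus glycerol, sn-1 and sn-2, because a combined figure masks the trade-off.

3. Keep the two hydrogens separate at C2 and C3, and mark differences above 0.02. Averaging them would erase the update's artificial sn-1 splitting. Expect some upper sn-2 error from either release.

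4. Profile both esters and both terminal methyls about the midplane. For the esters, |z(sn-2)| − |z(sn-1)| should be positive beyond its block-averaged uncertainty, and the sn-1 methyl should also lie deeper. Level esters warn that the parabens would meet a misshapen backbone.

5. Check head-to-head and Luzzati thicknesses against experiments interpolated to 300 K, since thickness sets the crossing distance. Measure the latter between the planes where water density is half its bulk value.

6. Run the windows with the release that best represents the ester region, ordinarily the original. Record its uncertain glycerol contacts so that nobody overinterprets them.

7. Repeat the decisive profiles with the other release before attributing the ranking to a particular chain. The preference for the original rests on limited pure-POPC evidence and a structurally reasoned ester offset, so only this repeat shows whether your permeabilities are affected.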